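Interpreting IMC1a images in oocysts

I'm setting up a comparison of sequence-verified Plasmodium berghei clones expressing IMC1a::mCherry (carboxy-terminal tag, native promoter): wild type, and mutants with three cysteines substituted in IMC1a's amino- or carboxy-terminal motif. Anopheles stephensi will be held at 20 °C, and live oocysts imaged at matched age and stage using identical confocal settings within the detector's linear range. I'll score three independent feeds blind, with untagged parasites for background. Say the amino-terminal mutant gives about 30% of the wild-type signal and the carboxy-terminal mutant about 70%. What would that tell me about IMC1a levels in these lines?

Each IMC1a molecule is made with one mCherry, so background-subtracted fluorescence in the linear range should track the amount of fusion protein. The shared promoter and matched stage remove the main alternative causes of a difference.

Redistribution could mislead if a mutant left the sporozoite periphery and looked dimmer because it was spread out. That would affect peak brightness, but would have little effect on signal averaged over comparable oocyst sections. The substitutions might also alter the tag's brightness, particularly those next to it. However, mCherry folds independently and has no cysteines to pair with these motifs, so a 30% loss of brightness is unlikely, and a 70% loss caused from the opposite terminus is less likely still.

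The result would indicate that both mutants contain less IMC1a::mCherry, at roughly one-third of the tagged wild-type level for the amino-terminal mutant and two-thirds for the carboxy-terminal mutant. Both motifs would therefore contribute to normal accumulation in oocysts, with the amino-terminal substitutions having the larger effect. Reduced stability is the likeliest explanation, although these images measure abundance and do not directly establish faster degradation or altered palmitoylation.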